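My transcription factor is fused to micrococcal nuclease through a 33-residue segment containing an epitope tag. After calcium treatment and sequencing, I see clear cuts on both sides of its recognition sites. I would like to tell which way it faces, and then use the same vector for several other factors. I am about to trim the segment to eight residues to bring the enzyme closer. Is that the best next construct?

Try moving the nuclease to the other terminus instead, particularly if that end lies nearer the DNA. Trimming may leave the pattern unchanged or eliminate cleavage, probably through insufficient reach, so retain the 33-residue, epitope-containing linker in your shared vector. Evidence for switching ends is slim, so run both fusions together. Sample about 30 seconds after calcium addition, align strong motifs by strand, and compare flanks. Cuts confined to one side reveal orientation, whereas cuts on both do not disprove it. Confirm any late peaks with poor motifs independently.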